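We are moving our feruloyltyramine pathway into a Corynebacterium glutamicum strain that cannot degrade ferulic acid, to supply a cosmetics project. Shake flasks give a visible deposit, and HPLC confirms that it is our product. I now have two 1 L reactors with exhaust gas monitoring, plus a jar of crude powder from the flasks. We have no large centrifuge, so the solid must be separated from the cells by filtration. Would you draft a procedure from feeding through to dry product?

The most important choice is to leave that powder out of the reactors. Seeding is the standard route to larger crystals, but in E. coli cultures making this compound it can turn a filterable broth into one that clogs. It removes the supersaturation peak without increasing titer or preventing the first fall in respiration. The figures below also come from E. coli, so treat them as starting points.

1. Grow the cells in defined salts medium and express the enzymes. Hold pH 7, where the substrates dissolve and the product does not.
2. At 22–28 °C and OD600 50–75, feed about 5 mM/h ferulic acid and 5.5 mM/h tyramine. Doubling this can collapse metabolism early.
3. Wait for spontaneous precipitation. Dissolved product may reach 1.4–2 mM before settling around 0.2 mM.
4. Track the carbon transfer rate. It may roughly halve and recover within five hours. If it remains low and substrates build up, slow the feed in a young run or harvest an advanced one. Do not assume your host will recover.
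5. Assay the supernatant, and also whole broth dissolved in pH 11 buffer. After correcting for dilution, precipitated product equals total minus dissolved product.
6. Vacuum-filter immediately through 16–40 µm sintered glass, recording the time and checking that your cells pass through. Broth kept beyond two days at 4 °C filters much worse.
7. Wash once or twice with 30–50 mL of 2% HCl, then dry.
8. Measure product lost in the filtrate, aiming below 0.5%. Assay weighed powder against a standard, aiming above 95% by mass, since peak area alone misses salts and cell material.

Support for avoiding seeds is limited, and smaller doses, sieved seeds and later addition remain untested. Try those only if this procedure fails. Keep the second reactor unseeded and choose by filtration time and recovery, because lower supersaturation does not guarantee easier filtration.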